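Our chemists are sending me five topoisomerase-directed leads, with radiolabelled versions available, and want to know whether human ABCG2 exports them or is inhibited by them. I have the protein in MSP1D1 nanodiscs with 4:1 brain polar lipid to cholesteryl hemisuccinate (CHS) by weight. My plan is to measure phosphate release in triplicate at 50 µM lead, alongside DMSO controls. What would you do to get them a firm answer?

A quick report calling every rate-lowering lead an inhibitor could send your chemists after a compound that ABCG2 actually exports. Topotecan would get just that wrong label. It is transported, and at 50 µM it stimulates hydrolysis in liposomes, but it lowers hydrolysis in your kind of disc.

The reason remains open. Topotecan might slow closure of the transporter enough to lag behind the discs' fast drug-free cycle, or it might take the place of CHS and stimulate less well. Your leads may or may not behave similarly, but the plan is the same under either explanation. These conditions are serviceable, without having been shown to be the best.

1. Run your disc assay, and mark any lead that lowers the rate for follow-up.
2. Reconstitute ABCG2 into liposomes of brain polar lipid and cholesterol at 4:1, using 100:1 lipid to protein. Both ratios are by weight.
3. Measure their hydrolysis at 37 °C with 2 mM ATP and 10 mM MgCl₂, with either 50 µM lead or matched DMSO.
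4. Divide each treated rate by the DMSO rate from the same system. This is essential, because discs have a much higher baseline, and a stimulated liposome rate can still lie below a reduced disc rate.
5. Measure uptake of each labelled lead into the liposomes with and without ATP. Follow the lead itself, since competing with another substrate does not demonstrate transport.
6. Alongside, run 50 µM estrone-3-sulfate with tritiated tracer, 2 mM ATP and 5 mM MgCl₂ at 30 °C as the positive control. The assay works for this substrate but must be validated for your leads, so failure to accumulate does not alone rule out export.

If a lead lowers both rates and shows no uptake, report it as a candidate inhibitor with transport not excluded. If it accumulates in an ATP-dependent way, report it as a substrate, whatever it does in the discs.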